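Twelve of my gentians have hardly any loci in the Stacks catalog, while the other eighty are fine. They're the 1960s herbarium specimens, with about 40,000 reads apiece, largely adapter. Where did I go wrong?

Your Stacks analysis is probably fine. DNA from 1960s sheets is often broken into pieces under 100 to 200 bases, so few molecules have the intact restriction sites and length that a RAD or GBS library needs. Adapter dimers and tiny inserts take over, and what remains of 40,000 reads is too thin to form stacks. The only likely misstep was giving these twelve the same protocol as the other eighty.

To confirm, trim adapters with cutadapt or fastp and look at the insert lengths, then run leftover extract on a TapeStation and quantify it by Qubit. Short DNA confirms degradation. If a good share is above about 500 bases, low input or inhibitors are more likely, and a bead cleanup and new library with less adapter are worth trying. I wouldn't resequence the existing libraries or loosen the Stacks settings, as you'd mostly gain adapter reads and unreliable calls.

For now, rebuild the catalog and rerun your filters without the twelve, because they count against your call rate. You can map their trimmed reads to the resulting consensus loci, which might give a rough placement, but not dependable genotypes.

If these specimens matter to your question, make shotgun libraries with a protocol for degraded DNA, ideally a single-stranded one. Skip shearing, use cleanups that retain short fragments, and work away from modern DNA and PCR products, with an extraction blank. Then capture with baits designed from your RAD loci, or use hyRAD probes made from your fresh samples, so that old and new plants share markers. Genome skimming is cheaper if plastid and ribosomal sequences would do, while Angiosperms353 suits a phylogeny but means running modern samples too.

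Try two or three specimens first, using leftover extract before asking the curator for more tissue. Check the new reads with mapDamage and trim damaged ends, since age-related C to T changes can look like alleles that the modern populations have lost.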